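Staining for actin in a fruit fly testis is meant to show whether bundled sperm are being separated. It reveals the cones that travel along each bundle, but these can advance without wrapping each sperm in membrane. Electron microscopy of mature bundles reveals the failures. Orderly work in progress does not guarantee a finished product.

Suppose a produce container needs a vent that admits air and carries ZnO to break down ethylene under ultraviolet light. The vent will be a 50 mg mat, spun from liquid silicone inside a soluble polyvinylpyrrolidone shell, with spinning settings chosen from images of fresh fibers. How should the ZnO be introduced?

Choosing a method from an unfinished specimen rewards whatever looks good at that stage, including methods that fail afterward. The shell, like the cones, presents a tidy picture, while the separateness of the strands inside remains unproven. A vent chosen this way could seal the container.

The particular hazard is ZnO in the shell, which can leave a nearly airtight film although only about 1 wt% survives washing. Disturbed curing is one possible explanation. Better inspection would only reveal the loss, so prevent it by fixing the network first. Cure particle-free fibers at 100 °C for 24 hours and give three ethanol rinses. Immerse the supported mat in 20 mL of isopropanol holding 7 mg of ZnO, illuminate for two hours at 365 nm and 5 mW/cm², then rinse, dry and confirm airflow.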